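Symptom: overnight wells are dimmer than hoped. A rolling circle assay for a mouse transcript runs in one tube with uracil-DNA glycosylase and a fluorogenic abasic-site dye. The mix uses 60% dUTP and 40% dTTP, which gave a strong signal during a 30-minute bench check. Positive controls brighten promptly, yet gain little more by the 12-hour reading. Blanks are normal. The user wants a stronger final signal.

Most people would first raise dUTP and repeat the quick check. That will probably look helpful, because high fractions lead for around 100 minutes. Over many hours, however, fractions under about 2% tend to become brighter, so the quick check points the wrong way.

Try about 1% instead. Run it beside 0, 0.5, 2, 10 and 60%, leaving total dUTP plus dTTP unchanged. Monitor all 12 hours, subtract the 0% signal, and keep whichever finishes highest. These numbers have limited support, so confirm the winner with your own probe and dye.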